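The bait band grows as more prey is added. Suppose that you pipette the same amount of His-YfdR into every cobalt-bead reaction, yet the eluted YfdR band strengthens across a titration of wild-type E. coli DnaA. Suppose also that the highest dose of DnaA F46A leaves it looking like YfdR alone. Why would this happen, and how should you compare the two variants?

This pattern is expected for the pair. Wild-type DnaA improves YfdR recovery in a dose-dependent way, and the gain requires their specific interaction through Phe46. Extra protein alone does not explain it, since an equal amount of F46A has no such effect.

How binding improves retention remains unresolved. YfdR might oligomerize or change shape. Alternatively, DnaA, which associates with itself and adheres slightly to beads, might help hold the complex there. Do not count on milder washes or a different resin to remove the effect.

The remedy is the same under any of these explanations. Stop using YfdR as a loading control, because dividing wild-type prey by its enlarged bait signal conceals part of the F46A deficit.

1. Hold inputs constant. Use 10 pmol of His-YfdR with 20 pmol of either variant.
2. Run each variant on beads without YfdR as well.
3. Determine the amounts of both proteins from standard curves.
4. Deduct the DnaA found without YfdR from the DnaA found with it.

Compare those remainders directly, and present YfdR recovery as a result of its own.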